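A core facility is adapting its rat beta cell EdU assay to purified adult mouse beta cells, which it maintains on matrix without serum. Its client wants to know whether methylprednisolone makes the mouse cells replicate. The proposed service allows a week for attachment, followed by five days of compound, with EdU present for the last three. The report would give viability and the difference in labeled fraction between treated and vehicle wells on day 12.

The usual calculation treats the difference from vehicle as drug activity, but this assumes that the cells could still respond when the drug arrived.

Consider a simple model. Let b be background labeling, r(s) the fraction of otherwise unlabeled cells still responsive on start day s, and p the probability that treatment makes such a cell label. Treated labeling is L = b + (1 − b)r(s)p, so:

(L − b)/(1 − b) = r(s)p.

A zero can therefore come from either factor, and replication cannot separate them. Viability does not measure r. Purified adult rat cells without serum respond when started by day 3, yet can be alive and unresponsive by day 6.

That window rests on limited evidence and is unestablished in mice, so vary s. Split each preparation between treatment on days 1–6 and days 7–12, renewing every three days. Give each arm age-matched vehicle wells and 10 µM EdU for its final 72 hours. If only the early arm responds, timing matters. For a day 12 readout, then try continuous treatment from day 1, which sustains recruitment in rat cells.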